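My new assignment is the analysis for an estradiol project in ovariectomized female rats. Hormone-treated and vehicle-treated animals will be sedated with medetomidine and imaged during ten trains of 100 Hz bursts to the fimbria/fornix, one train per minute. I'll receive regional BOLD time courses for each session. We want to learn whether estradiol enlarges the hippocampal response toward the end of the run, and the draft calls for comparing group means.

What gives me pause is the behavior of males. Under this sedative and stimulation, their first hippocampal response either subsides quickly or persists, and persistent sessions have bigger late responses. I can't assume females follow suit. If they do, a chance surplus of persistent sessions could pass for estradiol enhancement.

So I'll ask for a pilot to set group sizes. For every scan, I'll scale the stimulated-side dorsal hippocampal trace to its opening baseline, superimpose the traces under coded labels, and record whether each recovers before the second train. My late measure will be 100 × (signal / baseline − 1), against the 12 seconds preceding each train, averaged across trains five to ten.

One pattern throughout means I pool. With two, I'll give counts per group and compare the classes in vehicle animals, region by region, pooling wherever they closely match. Where they don't, or numbers are too thin, I'll first try testing estradiol within a class. That remedy is unvalidated, costs sessions, and can mislead if the hormone affects which pattern occurs. I'll present it together with the pooled estimate.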